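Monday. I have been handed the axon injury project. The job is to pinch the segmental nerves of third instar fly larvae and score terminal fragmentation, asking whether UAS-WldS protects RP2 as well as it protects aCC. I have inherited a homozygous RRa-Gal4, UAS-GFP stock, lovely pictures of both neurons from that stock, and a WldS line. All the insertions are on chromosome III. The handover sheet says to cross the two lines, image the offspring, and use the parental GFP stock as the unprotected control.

My readout is loss of green membrane, so I need to know what is green before injury. Those pictures came from animals with two driver-GFP chromosomes (D). The offspring would have one, and I should expect just aCC on muscle 1. Dark terminals on muscles 2, 9 and 10 could fool me into scoring RP2 as degenerated. The parental control would also have twice the dosage.

So I need D from each parent. Since WldS shares its chromosome, I will make D/WldS females, recover recombinants over a Tubby-marked balancer, and confirm all three transgenes. Then I will cross the recombinant to D/D and take non-Tubby larvae. That makes plain D/D a dosage-matched control.

I should not take this on trust, as it comes from qualitative imaging of one stock and other groups' experience is uneven. I will stain uninjured larvae of the final genotype for GFP and HRP, log labeling frequency by muscle, and check WldS expression in each cell. I won't substitute a warmer incubator for the second copy without testing it.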